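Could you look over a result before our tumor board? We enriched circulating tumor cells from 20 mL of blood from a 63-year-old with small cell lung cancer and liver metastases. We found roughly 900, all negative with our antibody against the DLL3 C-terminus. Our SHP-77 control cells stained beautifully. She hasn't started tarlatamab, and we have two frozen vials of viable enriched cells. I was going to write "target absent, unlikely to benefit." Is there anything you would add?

Please change that sentence, because you haven't yet measured the part of DLL3 that the drug binds. The C-terminus is cytoplasmic, and tarlatamab attaches to the extracellular domain. Altered tail splicing can apparently leave cells unstained even though the tumor responds. SHP-77 shows that your reagents work but cannot reveal her splice pattern, and all 900 cells could share the same variant.

1. Give the board this interim wording: "DLL3 cytoplasmic epitope not detected. Tarlatamab binding is undetermined pending extracellular testing. Both low expression and a variant retaining the binding site remain possible." She should not be denied the drug on this stain alone.

2. Obtain an extracellular antibody, preferably one matched to tarlatamab's site. Validate it with your freezing and fixation conditions, and set background with healthy donor blood.

3. Stain the first vial without permeabilization. Include DLL3-positive cells lacking leukocyte markers even if they have no epithelial signal. If you enriched by epithelial capture, draw again before treatment and deplete blood cells instead, since capture may lose those cells.

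4. Divide positive tumor cells by all tumor cells. The provisional 25% cutoff needs revalidation with the new antibody.

5. Extract RNA from the second vial. Reverse-transcribe it, amplify across the tail-encoding region, and sequence the products alongside SHP-77. An overall DLL3 count won't tell you which isoform she makes.

6. Read the results together. A positive surface stain with altered tail splicing suggests that your first result was falsely negative. If both domains are undetected and there is little transcript, report low expression in the sampled cells, allowing for the detection limit and unsampled lesions.

Tell the board that low scores usually point to poorer outcomes. Support for the splicing explanation is slim, its frequency is unknown, and this workup is not clinically validated. Your two vials let you check whether it fits her case.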